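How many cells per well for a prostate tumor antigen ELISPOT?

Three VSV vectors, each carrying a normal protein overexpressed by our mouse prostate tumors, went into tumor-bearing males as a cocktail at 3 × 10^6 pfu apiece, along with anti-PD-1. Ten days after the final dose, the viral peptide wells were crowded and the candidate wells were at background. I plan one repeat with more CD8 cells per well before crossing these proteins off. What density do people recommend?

Loading more cells at the antiviral peak is the standard fix, but it assumes that the response you want has already developed. T cells against a tumor self-antigen can go on expanding during the weeks when you would expect contraction. With the dose shared three ways, an antigen can sit at background on day 10 and be detectable by day 30.

Run your repeat with the main harvest about 30 days after the final dose, and use day 10 only for comparison. Keep your present density and add a lower one, as spots may increase. On each date, include mice given anti-PD-1 alone and mice given anti-PD-1 plus an irrelevant vector at the same total dose. Allocate the dates beforehand and log deaths, since selective survival can mimic a rise.

Keep proteins whose background-subtracted counts exceed that day's vector control. Before crossing off the rest, try each alone at 10^7 pfu. The slow rise has little evidence behind it and may differ in prostate tumors, which your two harvests will help you check.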